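In oxygen-limited *Corynebacterium glutamicum* making 3-amino-4-hydroxybenzoate from glucose, a lactate dehydrogenase deletion strain (Δldh) grows poorly in urea-free CGXII medium, and adding urea improves its growth. The poor growth is therefore not a fixed cost of the deletion, and rejecting the strain on growth alone would discard a better producer.

In urea-free batch culture, expect roughly half the parent's biomass, though the size of that gap is uncertain. Even so, expect about 1.7 times the parent's titre. In fed-batch with urea, the mutant's growth and glucose uptake keep pace with the parent's for the first 75 hours, and its final titre and yield are about a third higher. Urea's own effect on production is not established.

Why urea helps is unknown. It may act as a nitrogen source, but its breakdown also releases CO2, and it might benefit the parent too. Lactate formation regenerates NAD+, and a response to urea neither confirms nor excludes a redox limit in the mutant.

Include urea to improve such a strain's growth. No best dose is established, so compare doses in your own system. To see what it does to production, grow mutant and parent side by side, with and without urea, in replicate, and measure biomass and titre. Keep agitation, aeration and volume the same, since a dissolved oxygen reading of zero does not define oxygen supply. Workable conditions are 90 mL in a 200 mL jar fermentor at 26 °C, 200 rpm and 0.5 vvm, with pH held at 7.0 by ammonia.

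Product per biomass at a common time is a workable way to shortlist strains, but check titre too. A poor grower can double the ratio while making no more product than its parent. Measure by-products at both stages. Δldh makes much less acid than its parent in urea-free batch, but in fed-batch with urea, expect temporarily about twice the parent's succinate, and about 1.5 times its acetate.

The evidence for urea is slim, covering one Δldh strain in a lysine-producing background. Other deletions, other backgrounds or products, and larger scales remain open, so run the same comparison there.

If urea improves the mutant's growth without costing titre, use it for both strains in fed-batch. If both gain equally, treat it as a general medium improvement. If it does nothing, look for another limit, but keep a slow grower whose titre is good. Then choose the strain on fed-batch titre and yield in the same medium.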